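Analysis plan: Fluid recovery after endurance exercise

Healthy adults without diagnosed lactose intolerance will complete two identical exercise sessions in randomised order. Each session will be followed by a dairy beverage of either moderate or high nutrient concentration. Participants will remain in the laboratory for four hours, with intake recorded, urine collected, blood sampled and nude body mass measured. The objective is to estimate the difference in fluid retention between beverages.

The primary outcome will include faecal water, measured under each condition. Exercise may reduce carbohydrate absorption regardless of lactose tolerance history. The stronger beverage may therefore increase bowel losses enough to offset or overturn a urinary advantage, and crossing over will not remove that bias.

All stools will be weighed and graded for consistency, with no bowel movement scored as zero. We will calculate:

Retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses.

Water consumed is beverage mass minus solids, plus water from other food and drink. Paired differences will be displayed individually and analysed at fractions from 0.75 to 0.90. Any change in ranking will be reported as unresolved.

Where stool records are missing, we will question participants, give retention as an upper bound, and state the extra loss that would eliminate the difference. Half-hourly breath hydrogen, symptoms, later diarrhoea, body mass and plasma markers will support interpretation. Existing evidence is too limited to justify a fixed correction or to presume either beverage superior.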